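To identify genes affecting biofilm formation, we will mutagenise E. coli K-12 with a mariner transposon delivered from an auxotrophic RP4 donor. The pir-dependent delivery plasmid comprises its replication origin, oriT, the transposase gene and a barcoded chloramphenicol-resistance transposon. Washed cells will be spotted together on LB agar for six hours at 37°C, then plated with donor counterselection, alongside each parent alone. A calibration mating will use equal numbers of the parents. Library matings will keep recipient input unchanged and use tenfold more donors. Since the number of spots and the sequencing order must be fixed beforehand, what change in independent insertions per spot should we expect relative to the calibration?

A tenfold gain would require donors to be limiting and recipients to be unharmed by extra mating. On a dense spot at equal numbers, many recipients already touch a donor, and six hours allows repeated transfer. Extra donors should therefore give diminishing returns, while also competing for nutrients.

Could the yield actually fall? A recipient that acquires intact RP4 soon expresses entry exclusion, which limits further mating into that cell. Your delivery plasmid carries no exclusion gene, and the transfer machinery stays behind in the donor. Recipients thus remain open to repeated mating for the whole incubation. With donors in large excess, that can damage the envelope and kill recipients, the phenomenon called lethal zygosis. Cells that have already gained an insertion remain exposed too. Auxotrophy might weaken the donors on unsupplemented LB, but I would not count on it to prevent transfer, and counterselection comes after any damage is done.

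Other concerns look smaller. The plasmid cannot replicate in ordinary K-12 without pir, and mariner has far too many TA sites for them to limit a typical spot. The parent-only plates will reveal background resistance, but they cannot reveal killing that requires both parents together.

I would therefore budget for no increase in independent insertions per spot, with a real risk of fewer than in the calibration. I am confident that tenfold scaling is unsafe, less sure that there will be a net fall, and cannot give a reliable factor. Since the order must be fixed beforehand, make the library at the calibrated equal ratio and obtain more insertions by adding spots. Base that number on distinct barcodes recovered per calibration spot, because growth during mating can inflate colony counts with siblings.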